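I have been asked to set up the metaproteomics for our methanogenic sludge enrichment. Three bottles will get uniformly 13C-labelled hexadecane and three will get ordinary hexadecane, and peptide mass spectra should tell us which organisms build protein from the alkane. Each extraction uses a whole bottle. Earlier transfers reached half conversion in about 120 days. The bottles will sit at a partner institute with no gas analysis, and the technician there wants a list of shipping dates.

My first thought is to have everything sent on day 120, since carbon isotope effects on rates are only a few percent. But that date comes entirely from unlabelled substrate. On fully labelled hexadecane, methanogenic cultures can fall many weeks behind, and reading peptides instead of DNA does nothing to change that. I could end up comparing barely labelled protein from an idle culture with protein from an active control.

So I will give up same-day triplicates. The controls can come at 0.9, 1 and 1.15 times the usual duration, on days 108, 120 and 138. The labelled bottles need a later, broader window of 1.05, 1.4 and 1.7 times, on days 126, 168 and 204. I will ask for shelf space through day 240.

On arrival, I will measure methane, subtract that of a substrate-free blank, and divide by 12.25 moles per mole of hexadecane supplied. Bottles with similar values get compared, whatever their ages.

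These factors are judgements from sparse evidence, so my own readings should set the next schedule.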